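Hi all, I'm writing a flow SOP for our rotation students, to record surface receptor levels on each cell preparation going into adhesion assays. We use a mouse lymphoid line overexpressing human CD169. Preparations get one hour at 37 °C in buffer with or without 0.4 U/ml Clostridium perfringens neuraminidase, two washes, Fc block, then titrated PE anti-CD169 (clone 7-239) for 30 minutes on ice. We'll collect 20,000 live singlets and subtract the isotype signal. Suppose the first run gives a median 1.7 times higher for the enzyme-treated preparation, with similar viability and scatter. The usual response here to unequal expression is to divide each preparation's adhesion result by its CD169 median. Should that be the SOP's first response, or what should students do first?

Dividing by the median assumes that brighter staining means more receptor, so I'd first ask whether it does here. Both preparations come from one line and spend the same hour at 37 °C. That is little time to make 70% more protein, although delivery from an internal pool is possible. Similar viability and scatter argue against dead or larger cells, and contaminating protease would more likely lower the signal. Removing surface charge could increase nonspecific binding, but your isotype should register most of that.

The enzyme also changes what the antibody can reach. CD169 binds sialic acid, including that on its own cell, and 7-239 blocks ligand binding, so its epitope probably lies at or near that site. Stripping neighbouring sialic acids could improve staining with no extra receptor, and titration doesn't guarantee access to masked molecules. The same unmasking can increase adhesion, so division risks cancelling the effect you want to measure. A real 1.7-fold gain in adhesion would disappear entirely.

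You can separate access from abundance by letting the enzyme act on cells that can no longer make or move receptor. If the increase persists, it reflects detection. If it vanishes, a real surface change becomes more plausible, though fixation can itself alter masking. Even then, adhesion is multivalent and need not scale in proportion to receptor number.

I'm confident that division should not be the first response, and moderately confident that unmasking explains the rise. Have the SOP tell students to report adhesion and CD169 medians separately, and to investigate first by lightly fixing untreated cells, washing and splitting them, incubating for the usual hour with or without neuraminidase, and staining as usual.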